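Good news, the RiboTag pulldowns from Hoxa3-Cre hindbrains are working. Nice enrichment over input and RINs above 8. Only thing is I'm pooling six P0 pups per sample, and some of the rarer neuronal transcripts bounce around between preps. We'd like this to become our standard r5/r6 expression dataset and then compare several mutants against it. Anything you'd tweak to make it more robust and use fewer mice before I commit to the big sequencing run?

Settle the driver first. The usual Hoxa3-Cre transgene covers r5 and rostral r6 but misses caudal r6, so your dataset could lack whole caudal populations. The edge can vary with reporter and background, so map it by HA staining at E11.5 alongside MafB-Cre, which covers all of r6, and Egr2-Cre to mark r5. MafB-Cre would also tag microglia and some neurons that express MafB later, so unless you need caudal r6, I'd keep your line and call the dataset "r5 and rostral r6".

Then run one small pilot on pool size and library preparation. Your pulldown sounds healthy, and rare transcripts most likely bounce because few molecules reach the assay, with dissection differences next in line.

To tell which, split one lysate into duplicate pulldowns and run replicate reverse transcriptions and qPCRs from each. Scatter within one RNA sample, especially beyond about 30 cycles, means sampling noise, which may improve with more template or with sequencing. Differences between pulldowns point to bead handling. If both agree, look at dissection and litter effects. Cut at fixed landmarks, since a small nucleus near the edge is easily lost.

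For the pilot, compare one, two and three pups' worth of lysate, scaling antibody and beads sensibly and quantifying with RiboGreen. A low-input kit such as SMART-Seq works well with a few nanograms, so one or two pups may be plenty. Choose the smallest input that preserves library complexity and your rare markers. Five or six replicates of two pups, drawn from at least three litters, will serve you better than three pools of six, and use fewer mice. Snap-freeze hindbrains individually so you can pool after genotyping and sexing.

Keep cycloheximide at 100 µg/ml in the lysis buffer, and fix the antibody lot, wash times and PCR cycles. Aim for 30 to 40 million reads per sample. Sequence matched inputs and a couple of Cre-negative pulldowns too, because some erratic transcripts may simply be bead background.

The biggest design change I'd make is to give each mutant its own littermate controls, processed alongside it, since batch effects against a fixed reference can easily look like a phenotype. Aliquots of one reference RNA will help you track drift between runs. Also remember that your driver tags glia as well as neurons. For transcripts that stay noisy, use RNAscope, which also distinguishes lost cells from lower expression.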